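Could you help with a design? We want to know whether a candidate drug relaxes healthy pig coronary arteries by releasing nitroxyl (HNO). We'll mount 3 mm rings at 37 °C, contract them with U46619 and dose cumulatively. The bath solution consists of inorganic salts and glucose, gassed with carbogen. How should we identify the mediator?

The usual approach is to intercept the suspected molecule and see whether the response shrinks. That assumes the interceptor gets there first. When something in the medium changes the target into a second active substance, the response can persist even though your hypothesis was right.

For HNO the interceptor is L-cysteine, and your solution leaves trace metals free to compete. Without a chelator, even 3 mM cysteine given minutes ahead can miss a known HNO donor in healthy rat mesenteric arteries, probably because copper converts HNO to nitric oxide. Adding EDTA brings the inhibition back. I can't say that pig coronaries behave alike, but superimposed curves in your present solution would be no reason to reject HNO.

Put about 26 µM EDTA in all the buffer. Then test your drug and the reference donor Angeli's salt, each with and without a five-minute pretreatment with 3 mM cysteine. The reference curve should move right or reach a lower maximum, and either counts. Require this in every group, since a test that works in diseased vessels can fail in healthy ones. Once it passes, an unaffected drug curve argues against extracellular HNO, while an inhibited one supports HNO but doesn't establish it.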